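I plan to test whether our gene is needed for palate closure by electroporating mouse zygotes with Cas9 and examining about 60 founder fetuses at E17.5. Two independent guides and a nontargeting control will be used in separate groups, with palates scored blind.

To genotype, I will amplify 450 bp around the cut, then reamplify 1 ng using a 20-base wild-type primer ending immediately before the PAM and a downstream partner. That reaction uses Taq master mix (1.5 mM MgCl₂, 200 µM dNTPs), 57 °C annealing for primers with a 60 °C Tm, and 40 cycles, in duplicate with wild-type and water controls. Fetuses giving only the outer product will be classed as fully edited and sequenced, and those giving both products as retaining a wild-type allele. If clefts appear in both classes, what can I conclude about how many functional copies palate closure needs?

Your conclusion rests on what the inner band means, and 40 cycles is far too many for that template. One nanogram of a 450 bp product is about two billion molecules, so a matched primer will reach plateau in roughly ten cycles. The remaining thirty add little to the true signal while letting inefficient reactions catch up.

The primer is sensibly placed, since Cas9 cuts three bases from its 3′ end. But a small indel may leave only one or a few mismatches, and Taq will occasionally extend those at 57 °C, though labs report mixed results on how readily such alleles amplify in ordinary master mix. Once it does, the product carries the primer sequence and amplifies normally. Even with perfect discrimination, a trace of maternal blood or a few unedited cells could give a full band. I would therefore expect many essentially null fetuses to be classed as retaining a wild-type allele.

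Your controls would not reveal this. Wild-type DNA should amplify, water should not, and duplicates will repeat the same error. The two guides, nontargeting group and blind scoring do protect you against off-target effects, electroporation damage and scoring bias, so an excess of clefts with both guides would still be good evidence that the gene is needed.

The tempting next step is to say that clefts in both classes mean one copy is insufficient. Yet you could see exactly that pattern if clefts occurred only after complete loss. Cutting the cycle number would not rescue the inference, because founders are often mosaic. A fetus with half its alleles intact could be heterozygous throughout, or a mixture of normal and null cells. An edited allele may also work if the change is in frame.

So you could conclude nothing about copy number from those classes, and I am confident of that. Drop the inner reaction and deep sequence the outer product from every fetus, so that you can relate clefting to the proportions of wild-type, in-frame and frameshift alleles. Use the founders to test whether the gene is required, and reserve any claim about one copy versus two for offspring that inherit a defined null allele.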